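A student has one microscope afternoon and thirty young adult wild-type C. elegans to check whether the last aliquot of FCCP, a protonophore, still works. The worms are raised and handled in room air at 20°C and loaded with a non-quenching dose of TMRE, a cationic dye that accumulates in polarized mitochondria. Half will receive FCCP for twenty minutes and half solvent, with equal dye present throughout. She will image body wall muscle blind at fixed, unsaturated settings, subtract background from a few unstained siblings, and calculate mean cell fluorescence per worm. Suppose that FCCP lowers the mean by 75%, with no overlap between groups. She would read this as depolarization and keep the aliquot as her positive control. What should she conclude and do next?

Let's ask what else could make the treated muscle dim. FCCP carries protons across any membrane, so it could acidify the cytosol as well as collapse the mitochondrial gradient. That would matter for a pH-sensitive reporter, but TMRE fluorescence is largely indifferent to physiological pH changes. FCCP might also alter the plasma membrane potential, which helps draw the dye into cells. That could affect the exact size of the drop, but it would still be the aliquot acting as a protonophore, which is what she wants to know.

Then there is the loss of ATP, which could stop the worms pumping and so reduce dye intake. They are already loaded, though, and dye stays outside both groups, so there is no unequal washout. Any energy failure would itself point to active FCCP. The solvent might change cuticle permeability, but both groups receive it.

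What about the dye itself? At high concentration TMRE quenches inside mitochondria, and releasing it can brighten a cell, but her dose is non-quenching. Could released dye simply sit in the cytosol and leave the cell mean unchanged? It can leak out of the cell over time, and any that lingered would hide a drop, not create one. TMRE can also bleach and sensitize mitochondria to light, yet fixed settings and blind imaging give no reason for that to strike only one group.

I also wondered about oxygen, since uncoupled worms respire faster, but these animals are handled in air, and nothing suggests that the controls are starved of it. Gut autofluorescence is mostly avoided by measuring muscle, and the unstained siblings cover the remaining background. An error in that subtraction would shift the percentage without separating the groups.

So none of these gives a plausible way for a dead aliquot to produce a 75% fall with no overlap between fifteen worms and fifteen others. I'm confident in her reading. She should conclude that the FCCP depolarizes mitochondria under these conditions, keep it as her positive control, and get on with her experiments.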